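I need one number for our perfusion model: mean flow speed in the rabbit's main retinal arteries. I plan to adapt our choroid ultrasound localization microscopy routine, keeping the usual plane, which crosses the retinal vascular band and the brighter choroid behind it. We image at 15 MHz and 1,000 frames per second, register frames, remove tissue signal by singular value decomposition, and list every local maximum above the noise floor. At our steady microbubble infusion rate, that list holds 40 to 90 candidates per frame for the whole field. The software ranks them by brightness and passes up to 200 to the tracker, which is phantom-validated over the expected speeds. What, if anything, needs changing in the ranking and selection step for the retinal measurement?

Let's take a bubble in a retinal artery and see whether this step can lose it. After registration and filtering, it gets onto the list if it makes a local maximum above the noise floor. That threshold is set by noise, so the bright choroid doesn't raise the bar as it would with a fraction of the frame's peak intensity.

Then it is ranked, probably below most of the choroidal bubbles. That would hurt if the list were cut short, because retinal detections would drop out first and their tracks would fragment. But you have 40 to 90 candidates across the whole field and room for 200. Even in the busiest frame, the dimmest candidate goes through with 110 places to spare.

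Could the count climb past the cap? A bolus might do that, but your infusion is steady. Could choroidal sidelobes or noise peaks fill the spare places? Any that clear the threshold are already in your count. So are the retinal bubbles, since you are keeping a plane that already crosses those vessels.

The bubble therefore reaches the tracker whatever its rank. At 1,000 frames per second, a speed of a few centimeters per second moves it a few tens of micrometers per frame, less than the roughly 100 µm wavelength, and the tracker is validated over your expected speeds. Slow bubbles could be lost in the tissue filter, or a faint one could merge with a bright neighbor, but both would happen before the list exists, and no ranking rule could bring them back. A separate retinal quota or depth-normalized brightness would hand the tracker exactly the same candidates.

Nothing needs changing in the ranking and selection step, so keep it as it is for the retinal measurement.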